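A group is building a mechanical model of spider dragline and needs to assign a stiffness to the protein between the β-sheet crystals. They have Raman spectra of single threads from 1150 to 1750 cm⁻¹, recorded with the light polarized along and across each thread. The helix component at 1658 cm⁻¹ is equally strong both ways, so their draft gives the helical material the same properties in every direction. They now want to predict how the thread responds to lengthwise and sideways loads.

The prediction depends on helix orientation, so first derive what equal intensities imply.

A vibration's Raman intensity depends on its orientation relative to the light. Express this as P = (I∥ − I⊥)/(I∥ + I⊥). When two structures share a peak, their intensities add, making P their intensity-weighted average.

Both α- and 3₁-helices scatter near 1658 cm⁻¹. For perfect axial alignment, their calculated amide I values are about +0.71 and −0.73. If α-helices supply a fraction f of the intensity, then

P(amide I) = 0.71f − 0.73(1 − f).

This vanishes near f = 0.5. A perfectly aligned mixture can therefore look random. For amide III, with α intensity fraction g,

P(amide III) = −0.53g + 0.89(1 − g).

Equal contributions leave about +0.18. Because the bands cancel at different compositions, the test must extend beyond amide I:

1. Fit both full spectra jointly, preserving relative intensities, with Gaussian–Lorentzian peaks sharing positions, widths and shapes.
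2. Include 1640, 1658, 1671, 1684 and 1698 cm⁻¹, about six amide III components including 1241 and 1266, and the helical 1416 band with its neighbors.
3. Compute P from heights. Estimate errors from replicates and about 15 refits, varying starting positions and widths by ±5 cm⁻¹ and heights by 10%.
4. Confirm that coil (1640) is near zero, β-sheet bands have similar magnitudes, and 1266 withstands changes in neighboring widths.
5. Accept randomness only if 1266, 1241 and 1416 are also near zero with small errors. Clear polarization at 1266 and 1416 indicates oriented helices, probably of both types. Polarization at 1241 alone is inconclusive because β-sheets contribute there.

If the helices are oriented, let their modeled stiffness depend on direction. Explore a range of alignments, since these spectra cannot separate alignment from composition and may miss tilted arrangements. Evidence for cancellation in real silks is thin, so check orientation with polarized infrared near 1265 cm⁻¹.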